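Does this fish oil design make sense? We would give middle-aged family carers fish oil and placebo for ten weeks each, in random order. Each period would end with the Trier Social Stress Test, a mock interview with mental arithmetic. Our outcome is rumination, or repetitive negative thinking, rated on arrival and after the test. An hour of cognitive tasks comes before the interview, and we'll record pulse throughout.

Most people would confirm that pulse rose and then compare rumination changes. But pulse can rise without rumination following.

That happens in healthy young habitual ruminators retested after about six weeks. Relative to a rest preceding control tasks and real or sham brain stimulation, roughly 40% show a reliable rumination increase initially, and hardly any do on returning. Whether carers respond likewise at ten weeks is unsettled. If they do, your second period could leave fish oil little to reduce.

So pilot both sessions. Collect ratings after seven-minute rests on arrival and after stress, plus one just before the interview. Subtract each baseline from the final score and divide by SD × √(2 × (1 − r)), using baseline standard deviation and questionnaire reliability, fixed across sessions. Values above 1.96 are reliable increases, which error alone produces in about 2.5%.

A rise only from the pre-interview rating isn't failure, so report both comparisons. Keep the crossover, modelling order, if both sessions rise similarly. If you can't afford the pilot, use separate groups and stress each carer once.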